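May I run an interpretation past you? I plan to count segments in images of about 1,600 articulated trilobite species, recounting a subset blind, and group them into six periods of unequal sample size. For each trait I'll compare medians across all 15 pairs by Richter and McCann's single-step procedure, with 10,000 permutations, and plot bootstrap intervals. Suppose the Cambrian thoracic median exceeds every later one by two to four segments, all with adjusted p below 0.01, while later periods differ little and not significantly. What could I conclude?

One thing to weigh is whether the single-step correction hides differences. It is somewhat less powerful than a step-down version, but that cannot undermine the five Cambrian contrasts, which already pass at adjusted p below 0.01. It could matter for a borderline later comparison, especially with small samples and medians that move in whole or half segments. However, your later estimates themselves differ little, so a more powerful test would at most detect a small shift. The bootstrap intervals will indicate how large a shift remains plausible.

The other consideration is that related species share segment counts, so the turnover of a few large clades can move a period's median. That could be substantial here, but it concerns why the faunas differ and leaves the description of them intact.

You could conclude that, among the sampled articulated species, Cambrian trilobites typically had two to four more thoracic segments than those of any later period, with the drop occurring between the Cambrian and Ordovician and no detectable change in the median afterwards. I would not claim that later periods were identical, that variability narrowed, or that individual lineages lost segments, since comparisons of medians do not establish those things.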